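Two negative assays seem to prove that a protein ignores a sugar. However, tethering the sugar hides its attachment point, and competition tests examine only another ligand's site. Both overlook a separate pocket that grips the sugar by that point.

Similarly, optical readings of exercising muscle can match at two sensor spacings while both understate its oxygen loss, probably because each includes overlying fat, which changes less. Methods with overlapping limitations can be wrong in unison.

**Exercise**

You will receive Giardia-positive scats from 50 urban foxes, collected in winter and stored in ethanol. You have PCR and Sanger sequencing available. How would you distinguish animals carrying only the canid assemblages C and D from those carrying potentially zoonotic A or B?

**Solution**

Establishing "only" requires tests whose gaps differ, since anything falling in a common gap vanishes. Here, loci replace the binding assays or sensor spacings, and an under-amplified assemblage replaces the overlooked pocket. Choosing loci solely for yield could undercount zoonotic carriers.

In pets, clean, concordant 18S and β-giardin sequences do not exclude co-infection: both often miss B, probably through amplification bias. Suspect this in foxes, and check your primers on known mixtures of C or D with A or B. Screen with 18S, then run both β-giardin and glutamate dehydrogenase regardless of agreement. Record every assemblage found. A fox showing only C or D remains undetermined until assays capable of exposing A and B have worked on its sample.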